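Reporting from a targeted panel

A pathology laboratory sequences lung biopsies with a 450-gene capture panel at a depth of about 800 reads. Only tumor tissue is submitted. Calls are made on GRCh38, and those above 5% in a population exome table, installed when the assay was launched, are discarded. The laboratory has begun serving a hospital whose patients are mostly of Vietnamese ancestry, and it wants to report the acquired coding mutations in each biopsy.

Deep sequencing establishes that an allele is present, but the population table decides whether it is discarded. Although a large table estimates common frequencies precisely, it can omit an allele that most people carry. Panels share this weakness with exomes because the lookup is the same.

Begin by replacing the table with a current release. Annotate normalized calls with ancestry-matched frequencies, recording absent entries as unknown. Discard variants above 5% in any of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a local panel, and check recurrent survivors in a further local resource.

For GRCh38 exomes, upgrading from gnomAD v2.1.1 to v4.0 can increase removals by tens of percent. The size is not established for panels, so run the same calls through both releases and calculate 100 × (new removed − old removed) / old removed.

Inspect quality flags and allele numbers behind the new removals, since real mutations can be lost. Flag survivors as possibly inherited when over half their carriers have allele fractions of 40–60%. Confirmation of somatic origin requires matched normal tissue.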